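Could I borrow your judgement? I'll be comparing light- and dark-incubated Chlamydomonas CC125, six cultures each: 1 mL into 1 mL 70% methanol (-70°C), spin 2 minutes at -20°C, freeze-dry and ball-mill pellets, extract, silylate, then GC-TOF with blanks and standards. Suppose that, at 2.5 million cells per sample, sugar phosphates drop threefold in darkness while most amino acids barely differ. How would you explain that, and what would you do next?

Let's start with what has to cancel in our dark-to-light ratio. We keep only the pellet, so anything leaking into the methanol is lost, and standards won't reveal that. Equal fractional losses cancel, but darkness could conceivably change membrane permeability. To create our result, though, dark cells would have to retain only a third as much of their sugar phosphate pool while retaining amino acids equally well. CC125 has a wall, its exposure to 35% methanol is brief and cold, and small amino acids should escape at least as readily as charged sugar phosphates. Leakage could lower absolute amounts, but it explains this pattern poorly.

What else differs? Equal cell numbers needn't mean equal biomass, since illuminated cells grow and darkened cells may finish dividing. However, we would need dark cells to be about a third the size, and that should pull amino acids down too. Their stability argues against both a large size effect and general pellet loss.

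We also have to consider sampling, because Calvin cycle intermediates turn over in seconds. Shading a light sample or illuminating a dark one before quenching would generally bring the groups closer together, so this is unlikely to manufacture our drop.

We can therefore read the result as a real fall in sugar phosphate pools as photosynthetic carbon fixation stops. Light-driven ATP and NADPH production ceases and Calvin cycle enzymes switch off, while starch breakdown, any acetate supplied, protein turnover and slower consumption can buffer amino acids. Steady pools needn't mean steady flux.

Next, we'd run a darkening and relighting time course from seconds to about an hour, quenching under each culture's own lighting. We'd follow ribulose bisphosphate, 3-phosphoglycerate and individual sugar phosphates, ideally by LC-MS, alongside starch. Rapid recovery on relighting, with light-dependent incorporation of 13C-bicarbonate, would tie the change to carbon fixation.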